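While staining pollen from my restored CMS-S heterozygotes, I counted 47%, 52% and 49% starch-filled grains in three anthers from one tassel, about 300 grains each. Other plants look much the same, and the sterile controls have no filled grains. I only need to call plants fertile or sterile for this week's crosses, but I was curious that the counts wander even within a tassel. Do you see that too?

That much wander is normal, and nothing is wrong. With 300 grains and a true value of 50%, sampling alone gives a standard deviation of about 3 percentage points, so most counts will fall between 44% and 56%. Your 47%, 52% and 49% fit a CMS-S heterozygote nicely, since only the half of the grains that inherit the restorer fill with starch.

For this week's calls you can skip the counting. Stain one mature anther just before shedding, and call the plant fertile if roughly half the grains are plump and dark, or sterile if none are. Before calling one sterile, check a second anther from an older part of the tassel, because young pollen hasn't yet filled. Go ahead with your crosses.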